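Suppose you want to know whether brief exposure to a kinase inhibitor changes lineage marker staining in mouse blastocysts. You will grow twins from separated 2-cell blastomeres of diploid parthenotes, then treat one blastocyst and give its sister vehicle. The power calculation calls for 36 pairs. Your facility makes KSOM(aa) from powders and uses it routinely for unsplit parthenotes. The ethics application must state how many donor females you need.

**1. Can the facility's usual blastocyst rate justify the animal number?**

No. In home-made KSOM(aa), parthenote halves reach blastocyst erratically while unsplit parthenotes do well. Fertilized halves also do well, so either benchmark grossly overstates the supply of pairs. The cause is unknown. The failure is established for B6C3F1 eggs activated with strontium and latrunculin B in atmospheric oxygen, and other conditions need checking.

**2. What should be measured instead?**

Start with a commercial single-step human IVF medium, and assign pairs from a single activation to it or the facility's medium. Give sisters the same medium and culture intact parthenotes beside them. Record whether each pair gives two blastocysts, one or none. Only the first outcome supplies both a treated embryo and its control.

**3. How does this become a request for females?**

Multiply oocytes per female by the fractions retained through activation and splitting, your measured complete-pair fraction, and the fraction of pairs retained through treatment and imaging. Divide 36 by that product and round up. Apply on the basis of the commercial medium unless the facility's equals it for split parthenotes.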